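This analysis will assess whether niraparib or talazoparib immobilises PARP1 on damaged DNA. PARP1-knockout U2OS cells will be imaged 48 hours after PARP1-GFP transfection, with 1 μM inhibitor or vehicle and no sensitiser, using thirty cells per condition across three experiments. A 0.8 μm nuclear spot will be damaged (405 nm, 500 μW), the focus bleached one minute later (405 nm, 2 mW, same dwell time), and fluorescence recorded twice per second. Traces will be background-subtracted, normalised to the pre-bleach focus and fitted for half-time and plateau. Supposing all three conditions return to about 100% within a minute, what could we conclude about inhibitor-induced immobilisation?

Recovery measures exchange only if the bleach leaves the number of binding sites unchanged. Here the bleach uses the same wavelength that creates the lesions, at four times the power and the same dwell time. If 500 μW damages DNA without a sensitiser, 2 mW will damage it further, so the bleach is also a second, larger damage pulse.

Fluorescence can therefore return in two ways. Unbleached PARP1-GFP can replace bleached molecules at the original lesions, or it can bind the new lesions while the bleached molecules stay where they are. PARP1 is recruited within seconds, so both processes fall inside the recording window, and the fit cannot separate them.

The effect could easily be large enough to mislead us. If half of the original focus were immobilised, exchange would restore 50% of the signal, and new recruitment worth only half of the original focus would bring the trace to 100%. This error hides immobilisation. Comparing with vehicle does not remove it, because the inhibitors also change how much PARP1 accumulates and remains at fresh damage. More cells would only make the mixed signal more precise.

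We will therefore bleach at 488 nm, using settings checked on undamaged nuclei to confirm that they produce no focus. Damaged but unbleached foci will be followed in each condition to correct for continuing accumulation or release. Applying the original 2 mW pulse to undamaged nuclei will show how much recruitment it causes alone. Complete, rapid recovery under the revised protocol would argue against a substantial fraction being immobilised on this timescale, although PARP1 could still persist at lesions through repeated rebinding.

As originally designed, recovery to about 100% in all three conditions would not tell us whether either drug immobilises PARP1. The measurement needs repeating with a bleach that does not damage DNA.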